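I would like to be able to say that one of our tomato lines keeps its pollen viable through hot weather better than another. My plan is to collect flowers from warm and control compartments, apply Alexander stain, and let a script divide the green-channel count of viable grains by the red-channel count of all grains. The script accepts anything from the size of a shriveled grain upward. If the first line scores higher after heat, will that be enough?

Not until I know what the script counts in green. In grapevine pollen treated with modified Alexander stain, small fuchsin-stained blobs can show up in green while staying absent from red. Any that pass the size filter add to the numerator alone. Whether tomato does this is something I need to check, because a line with more counted blobs would look more heat tolerant than it is.

Raising the cutoff everywhere would be a mistake, since I would lose shriveled grains from the total. Instead, I'll measure aborted grains, viable grains and any blobs in both lines at both temperatures. The red minimum must admit the aborted grains, while the green one can sit just beneath the smallest viable grain.

Then I'll take a few images from each group, including those with the most blobs, and score them with the original cutoff, with the higher green cutoff, and by eye. I'll also look at each object removed. Lost viable grains mean I must come down again.

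If nothing changes and both runs match my counts, one cutoff will do. If removing only non-viable objects improves agreement, I'll use two. Samples whose blobs survive the highest safe cutoff I'll count by hand before comparing the lines.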